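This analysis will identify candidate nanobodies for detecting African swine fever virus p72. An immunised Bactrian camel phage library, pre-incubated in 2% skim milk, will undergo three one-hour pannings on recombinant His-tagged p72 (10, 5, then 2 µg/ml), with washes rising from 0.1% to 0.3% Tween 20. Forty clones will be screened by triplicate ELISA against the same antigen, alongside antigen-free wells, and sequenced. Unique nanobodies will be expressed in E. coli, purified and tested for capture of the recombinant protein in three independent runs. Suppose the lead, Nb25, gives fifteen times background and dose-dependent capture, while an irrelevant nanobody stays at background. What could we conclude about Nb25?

The His tag is present during panning, screening and capture, so a tag binder would pass every stage, and neither antigen-free wells nor an irrelevant nanobody would expose it. However, the tag is a few flexible residues on a protein of roughly 650, and nanobodies generally favour folded surfaces. For tag binders to dominate, they would have to outcompete an immune repertoire directed against a large foreign protein. That is possible, but considerably less likely than recognition of p72.

Milk, plastic and Tween could also shape selection. Pre-incubation in milk competes away milk binders, while any remaining milk or plastic binders should give signal in blocked, antigen-free wells. Tween 20 at 0.1% to 0.3% removes weakly adhering phage and rarely unfolds proteins. General stickiness is therefore a poor explanation for fifteen times background, especially when the purified nanobody also captures antigen in a dose-dependent way.

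The state of the antigen matters more for eventual use. Adsorption to plastic can expose buried surfaces, although capture from solution argues against an epitope created solely by coating. Native p72 is also a trimer whose proper folding depends on the viral chaperone B602L, so the recombinant preparation may display surfaces that differ from those in virions. This limits claims about virus detection without undermining candidate selection.

Nb25 could reasonably be called a reproducible binder and capture reagent for recombinant p72, most likely recognising p72 itself, and a sound candidate for development. An unrelated His-tagged protein from the same expression host would cheaply confirm tag independence. Diagnostic usefulness would then require testing against inactivated virus-positive material, negative pig samples and other porcine viruses, using the intended sample preparation.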